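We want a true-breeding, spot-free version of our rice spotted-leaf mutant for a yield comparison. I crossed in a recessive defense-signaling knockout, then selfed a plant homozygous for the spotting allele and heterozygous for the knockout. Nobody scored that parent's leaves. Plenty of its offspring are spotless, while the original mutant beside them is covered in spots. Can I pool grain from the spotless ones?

Ordinarily one takes spotless plants for double homozygotes, but a normally recessive allele can suppress lesions in one copy, as sid2 does in Arabidopsis atips1. Your rice is untested. If it behaves likewise, three quarters of the family will be spotless, and two thirds of those will be heterozygotes whose offspring include spotted plants. Before harvesting, test your counts against both 3:1 and 1:3, and genotype spotted and spotless plants to see where the heterozygotes fall. Pool grain only from confirmed knockout homozygotes.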